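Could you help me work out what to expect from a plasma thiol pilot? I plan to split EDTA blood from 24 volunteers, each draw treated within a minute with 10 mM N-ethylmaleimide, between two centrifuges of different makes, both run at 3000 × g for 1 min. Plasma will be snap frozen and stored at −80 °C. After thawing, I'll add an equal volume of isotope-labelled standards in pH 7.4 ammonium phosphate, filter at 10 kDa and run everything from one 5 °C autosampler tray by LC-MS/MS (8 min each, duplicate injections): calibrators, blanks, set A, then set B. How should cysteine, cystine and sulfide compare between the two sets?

Each set takes 24 × 2 × 8 minutes, or 6.4 hours, so set B waits that much longer than set A. Any uncorrected change in the tray would look like a centrifuge effect. Batch LC-MS/MS practice grew up around stable small molecules, and relies on analytes either surviving the queue or being tracked by their standards. Native plasma thiols would fail the first condition, since they oxidise and exchange within minutes.

The material in these vials is different, however. N-ethylmaleimide has already trapped cysteine and sulfide as adducts, leaving essentially no free thiol to form or exchange with cystine. EDTA binds catalytic metals, and filtration removes enzymes and albumin. The adducts are not inert: at pH 7.4 their rings can hydrolyse, and the cysteine adduct can rearrange. But these reactions are slowed at 5 °C, and matching labelled adducts, added before the wait, decay at the same rate. Even a 20% loss would leave the ratio intact. A substantial bias would require mismatched standards or continued generation of unlabelled analyte, which is unlikely in cold, protein-depleted filtrate.

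A one-minute spin also makes acceleration and braking matter, so the machines may leave different numbers of platelets, which break on thawing. Platelets occupy only a few tenths of a percent of blood volume, and would need millimolar contents to shift plasma cysteine or cystine greatly. That is a concern for glutathione, but much less so here. Sulfide has less margin because its concentration is low, though a large difference is improbable if both spins clear the red cells.

Cysteine, cystine and sulfide should therefore agree between sets within assay variation, roughly 10–15%, with sulfide the noisiest. Raw peak areas may drift while calculated concentrations hold. Interleaving the pairs would remove the order ambiguity at no cost, but agreement is expected as planned.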